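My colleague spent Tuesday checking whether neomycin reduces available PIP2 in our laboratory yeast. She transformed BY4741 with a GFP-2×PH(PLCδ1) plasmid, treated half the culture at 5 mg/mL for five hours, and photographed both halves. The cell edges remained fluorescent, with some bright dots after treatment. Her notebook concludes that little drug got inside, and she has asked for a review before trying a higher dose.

Those images cannot establish poor uptake. This exposure can disrupt PIP2-dependent signaling while leaving the reporter in place. The likely explanation, still unproven in yeast, is that the probe shields PIP2 from neomycin. The dots suggest membrane reorganization but do not identify the lipid involved.

She should keep the dose and reduce the cells' PIP2 instead. Galactose-inducible myristoylated p110α consumes enough to weaken labeling, whereas CAAX-anchored p110α removes too much. Starting from raffinose, she should induce active and kinase-dead strains with 2% galactose for five hours, each with and without neomycin. Once the active enzyme alone gives intermediate labeling, she can score over 100 cells per culture on at least three occasions. The sign of sequestration is that neomycin removes more percentage points of labeled cells from the active strain.

For growth, she should switch to soluble p110α and spot dilutions on glucose and galactose plates with 2–5 mg/mL neomycin, alongside drug-free plates. Induced cells should grow normally without drug but fare worse than kinase-dead cells with it. Comparisons must stay within one medium, because galactose itself increases neomycin toxicity.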